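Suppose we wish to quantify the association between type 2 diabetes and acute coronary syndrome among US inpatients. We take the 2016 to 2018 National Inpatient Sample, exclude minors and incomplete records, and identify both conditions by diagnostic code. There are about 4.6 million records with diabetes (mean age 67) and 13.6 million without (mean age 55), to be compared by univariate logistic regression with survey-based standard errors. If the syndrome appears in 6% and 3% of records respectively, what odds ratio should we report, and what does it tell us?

Let's start with the odds. With diabetes we have 6/94, and without it 3/97, so their ratio is 2.06. With millions of records, the survey-based interval should be narrow, which leaves us asking what the number responds to.

Suppose diabetes did nothing to the coronary arteries. Would we still see an excess? We would, because the diabetic group is twelve years older, and the comparison group includes many young adults admitted for childbirth. If roughly a sixth of that group had almost no coronary risk, removing them would lift its 3% to 3.6% and lower the odds ratio to about 1.7. Remaining age and sex differences could lower it further. To erase the association, these factors would have to double the odds on their own. That is possible, but a smaller positive association is likelier, since diabetes is an established coronary risk factor and the comparison patients are themselves ill. In either case, the crude figure still describes these records correctly.

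We are also counting codes on hospital stays. One person can appear repeatedly, and a cardiac work-up may uncover diabetes that another admission would miss. That could shift the estimate, but it is unlikely to manufacture a doubling.

So we report an unadjusted odds ratio of about 2.06, with its survey-based confidence interval. Adult stays coded with type 2 diabetes have about twice the odds of also carrying an acute coronary syndrome code, an absolute difference of three percentage points. Diabetes's independent contribution would need adjustment, and risk in the general population would need different data.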